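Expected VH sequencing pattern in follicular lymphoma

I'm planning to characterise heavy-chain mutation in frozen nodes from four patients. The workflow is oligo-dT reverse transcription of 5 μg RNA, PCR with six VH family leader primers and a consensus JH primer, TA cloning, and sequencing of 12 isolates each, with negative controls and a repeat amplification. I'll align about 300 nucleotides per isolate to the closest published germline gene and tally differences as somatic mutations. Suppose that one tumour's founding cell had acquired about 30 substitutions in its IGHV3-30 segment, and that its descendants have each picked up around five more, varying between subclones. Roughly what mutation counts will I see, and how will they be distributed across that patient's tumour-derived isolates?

I start from inheritance: each tumour cell keeps essentially all 30 founder substitutions and adds about five, and comparison with germline counts both sets.

If my tally proved wrong despite clean negatives and a matching repeat, I would look first at the reference. An inherited IGHV3-30 variant would appear in every isolate and both amplifications, just like a founder mutation. This locus is polymorphic, but its alleles generally differ by only a few bases, and choosing the closest published one probably leaves roughly zero to two miscounted. It would take something like ten to change the picture, and the variation between subclones would be untouched. Sequencing the patient's germline matters only if I need certainty about individual sites.

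I also wonder about polymerase errors, which cloning preserves. With Taq, I would roughly expect one or fewer per 300 bases. That could inflate the singletons a little, but cannot explain five extra changes per isolate.

So I expect about 35 differences per tumour-derived isolate, mostly within a rough range of 31 to 40, or around 88% germline identity. About 30 will be common to all of them, with the remainder shared by subsets or unique, forming a branching tree on a long trunk. Some isolates may be identical if a subclone is abundant, and two from separate early branches could differ at around ten positions. I would identify tumour isolates by their common CDR3 junction, setting aside any unrelated sequences from bystander B cells.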